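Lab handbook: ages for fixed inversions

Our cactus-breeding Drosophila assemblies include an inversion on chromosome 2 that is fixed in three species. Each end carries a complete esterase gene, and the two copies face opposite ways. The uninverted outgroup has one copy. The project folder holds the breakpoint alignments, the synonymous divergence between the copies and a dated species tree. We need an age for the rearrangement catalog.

Entering the copies' age could make the inversion millions of years too old. Inversions break between older tandem duplicates too often to ignore, and duplication may postdate the outgroup's split.

1. Bracket the inversion between its carriers' common ancestor and their split from the nearest noncarriers, because this dates the rearrangement itself.
2. Report T = K/(2r), with corrected divergence K and per-lineage neutral rate r, as an approximate maximum, because duplication may have come first.
3. Adopt T only if it fits the bracket and shared intergenic DNA or truncated genes indicate staggered breaks, which duplicate and invert simultaneously.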